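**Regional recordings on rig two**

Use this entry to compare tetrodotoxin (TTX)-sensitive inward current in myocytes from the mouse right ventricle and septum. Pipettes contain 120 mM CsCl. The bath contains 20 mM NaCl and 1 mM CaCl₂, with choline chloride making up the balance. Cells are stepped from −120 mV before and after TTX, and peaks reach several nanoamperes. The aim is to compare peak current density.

The bath contains 20 mM Na⁺, so these are large sodium currents. Outward Cs⁺ flow through Na⁺ channels can mask the tiny Ca²⁺ current recorded in Na⁺-free baths, but it is negligible beside these peaks.

1. Keep the CsCl pipette solution, because it suppresses K⁺ currents.
2. Compensate series resistance and confirm voltage control, because large currents cause clamp errors.
3. Subtract the TTX sweeps from control to isolate the sodium current.
4. Divide by capacitance to allow for cell size, then compare the regions' current–voltage curves as usual.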